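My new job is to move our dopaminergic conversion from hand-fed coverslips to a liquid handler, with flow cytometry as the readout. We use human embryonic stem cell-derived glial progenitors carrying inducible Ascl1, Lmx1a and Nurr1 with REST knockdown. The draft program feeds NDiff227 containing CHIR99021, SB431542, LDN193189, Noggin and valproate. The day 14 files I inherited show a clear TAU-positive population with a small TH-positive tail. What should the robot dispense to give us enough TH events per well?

Automation leaves the starting cell unchanged, and the starting cell decides the medium. This cocktail helps fibroblasts, but glial progenitors should give on the order of tenfold higher TH efficiency in B27/Neurobasal without it. Acquiring more events would only measure a poor conversion more precisely.

I will program 2 µg/mL doxycycline in glial medium for the day after transduction and keep it in all later feeds. From day 3, the reservoir will hold Neurobasal with B27, 2 ng/mL GDNF, 10 ng/mL NT-3, 2 µM LM22A-4 and 0.5 mM dibutyryl-cAMP. All five cocktail components come off the deck. I will not keep a priming dose of CHIR99021, because even early exposure hurts.

The TAU gate will barely distinguish media, so I need TH within that gate, plus counting beads for numbers per well. Dissociation loses neurons, so I will also image sister wells, adding DDC for identity and Ki67 and GFAP for lingering, dividing glia.

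This recipe has had little replication. Before locking the program, I will run both bases with full, CHIR99021-free and no cocktail on independent batches.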